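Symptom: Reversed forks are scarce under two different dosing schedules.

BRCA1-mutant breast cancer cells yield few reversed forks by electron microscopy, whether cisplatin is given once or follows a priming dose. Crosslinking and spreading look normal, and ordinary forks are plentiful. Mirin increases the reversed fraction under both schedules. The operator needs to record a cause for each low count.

Possible causes: Regressed arms were digested, or they seldom formed because PRIMPOL repriming took over. The cause can differ between schedules despite similar rescue. Mirin also acts on the gap-forming pathway and may encourage reversal itself, although evidence for this is limited.

Checks:

1. Run fibers for each schedule, with and without mirin. Pulse IdU for 20 minutes and CldU plus cisplatin for 60 minutes, then measure IdU in dual-labeled tracts. The single dose is the positive control and should cause about 30% shortening that mirin prevents.

2. Repeat both schedules for microscopy in a matched BRCA1-proficient line, leaving mirin out. Its protected forks reveal changes in formation.

3. Count internal daughter-arm gaps in all samples, excluding junction gaps. Verify them by S1 nuclease shortening of fibers.

Resolution: Record degradation where mirin corrects both tract loss and low reversal. Record suppressed formation where tracts hold, gaps increase and the proficient line loses reversal, noting that fibers cannot exclude short resection. Until these checks are done, enter only "mirin-sensitive reversal frequency."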